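Fluorescence correlation spectroscopy is meant to tell us how receptors move on a cell's surface, using fluctuations in their light. Yet the focus reaches well into the cytoplasm, and receptors travelling there can be booked as surface ones. Whenever we sample more than the compartment that we name, we risk overstating its contents.

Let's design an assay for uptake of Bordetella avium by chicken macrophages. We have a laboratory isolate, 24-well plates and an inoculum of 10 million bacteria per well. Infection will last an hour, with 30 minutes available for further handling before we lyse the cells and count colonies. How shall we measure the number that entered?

Lysis, like the oversized focus, collects from both sides of a membrane. This time we want the inside, and surface bacteria are the intruders, making attachment look like entry. No curve fitting can separate their colonies, so we need to kill them beforehand, usually with gentamicin.

How much? The related B. bronchiseptica can need about 1 mg/mL over 30 minutes, ten times the enteric dose, and its intracellular recovery can be only 0.01%. For B. avium, that is grounds for suspicion and a test. Treat the full inoculum without macrophages at 0.25 to 2 mg/mL for 30 minutes, wash, and plate every drop. Take the lowest dose that reliably leaves no colonies. Unless you know that your isolate is harmless to the cells, infect without centrifugation, so that they stay intact and exclude the drug.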